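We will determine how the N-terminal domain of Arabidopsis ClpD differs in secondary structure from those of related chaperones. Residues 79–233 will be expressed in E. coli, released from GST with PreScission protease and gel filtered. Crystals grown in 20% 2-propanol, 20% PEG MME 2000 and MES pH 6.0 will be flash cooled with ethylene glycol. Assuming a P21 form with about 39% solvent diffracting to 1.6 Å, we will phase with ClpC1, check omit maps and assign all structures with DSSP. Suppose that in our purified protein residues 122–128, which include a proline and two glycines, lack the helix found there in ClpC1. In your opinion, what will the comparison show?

Of the materials used, the crystallisation solvents are the most likely to alter this segment. 2-Propanol can favour helices, with weaker effects from PEG and ethylene glycol. However, alcohols mainly stabilise sequences already inclined to be helical, and a proline and two glycines within seven residues strongly oppose this. Neither 20% 2-propanol nor brief cryoprotection and cooling is likely to create a helix. The mild buffer and short PreScission remnant, over 40 residues away in sequence, give little reason for concern.

At 39% solvent, neighbouring molecules could touch the segment. Packing might select one loop conformation, but changing the answer would require it to impose repeated helical hydrogen bonds on an unfavourable sequence. Nor could packing be blamed for the missing helix, which is already absent in solution. Phasing with ClpC1 could imprint its helix initially, but omit maps at 1.6 Å should readily correct that.

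The comparison should therefore show a largely helical Clp N-terminal fold in which residues 122–128 form a loop, assigned by DSSP as turn, bend or coil, where ClpC1 has a helix. This is a real difference from ClpC1 and any relatives retaining that helix, although the loop's exact path may depend on packing.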